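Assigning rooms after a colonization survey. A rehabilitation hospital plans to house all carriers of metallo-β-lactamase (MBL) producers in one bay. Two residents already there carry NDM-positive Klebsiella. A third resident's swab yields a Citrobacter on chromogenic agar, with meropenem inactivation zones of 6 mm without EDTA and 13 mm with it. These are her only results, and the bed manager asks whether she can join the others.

Shared housing depends on correct identification of the mechanism, since a mislabeled resident would be exposed to an organism she does not carry. These zones cannot settle it. At the assay's high cell density, a chromosomal serine enzyme such as SED-1 may consume meropenem, and apparent EDTA inhibition may reflect suppression of susceptible cells. The evidence for this is slight, and the error rate is unknown.

Keep her in a single room under interim precautions. Request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. If resistance and an MBL gene agree with the zones, place her by organism and gene under local policy.

Susceptible results with negative PCR do not release her, because MBLs such as IMP-27 can give that profile. First repeat the inactivation test with imipenem and imipenem-relebactam disks, including serine and MBL controls. Recovery resembling the serine control supports a serine enzyme, although no cutoff is validated. Sequence the isolate if its class or carbapenemase status stays uncertain, and only then decide on her room and precautions.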